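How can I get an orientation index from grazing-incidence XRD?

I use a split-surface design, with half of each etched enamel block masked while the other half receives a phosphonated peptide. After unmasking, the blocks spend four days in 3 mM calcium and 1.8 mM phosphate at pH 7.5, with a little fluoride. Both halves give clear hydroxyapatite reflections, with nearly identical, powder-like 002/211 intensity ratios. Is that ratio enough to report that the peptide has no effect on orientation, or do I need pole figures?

Change the bath before booking more diffractometer time. Your solution is strongly supersaturated, and mineral probably forms spontaneously and piles up on both halves. That can hide a working template, even with some fluoride present. Pairing removes differences between teeth, but both halves still share the bath, and pole figures would describe the same deposit in more detail.

Prepare fresh blocks and keep them at 37 °C in artificial saliva of known composition, renewed every day. Scan at roughly three and six days. Add blocks with unmodified peptide, and retain your present buffer for comparison. You want conditions in which the control surfaces stay nearly bare.

Etched enamel has its own texture, so also section the blocks and verify that new, aligned crystals run continuously from the substrate. Then use nanoindentation to calculate hardness recovery as (treated − etched)/(sound − etched).

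The precipitation explanation is unproven, and saliva may also help through inhibitors. You can screen both liquids by warming them without blocks for 24 hours, watching for sediment or increasing extinction at 405 nm.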